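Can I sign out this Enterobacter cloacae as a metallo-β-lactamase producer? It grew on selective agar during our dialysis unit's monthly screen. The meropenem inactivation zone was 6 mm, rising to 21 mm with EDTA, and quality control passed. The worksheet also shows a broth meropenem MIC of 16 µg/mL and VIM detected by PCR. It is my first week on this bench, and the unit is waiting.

Calling this "unconfirmed" would understate what you already know. Doubt arises when MICs or gene results are missing or disagree with the disks. In that setting, a heavy suspension with a weak chromosomal serine enzyme can consume meropenem, and EDTA may rescue the zone by suppressing susceptible cells, so inhibitor tests or sequencing are needed to decide. Your isolate is resistant at the standard inoculum and carries VIM, which accounts for the EDTA response. Sign it out as a metallo-β-lactamase producer and notify the unit to apply its usual precautions.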